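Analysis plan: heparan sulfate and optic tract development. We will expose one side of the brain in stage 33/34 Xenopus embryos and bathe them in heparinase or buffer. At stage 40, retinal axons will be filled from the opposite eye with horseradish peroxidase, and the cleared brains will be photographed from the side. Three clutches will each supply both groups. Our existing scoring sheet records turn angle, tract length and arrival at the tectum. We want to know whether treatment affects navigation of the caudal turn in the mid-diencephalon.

The primary outcome will be the tract's greatest width beyond the turn divided by its width at the turn. Guidance failure often stops many axons here while the rest continue correctly. Those that continue supply a normal angle, length and tectal arrival, so the existing sheet could pass an affected brain.

Pilot controls will fix the turn landmarks, edge rules and far boundary of the search. A blinded scorer will measure both widths perpendicular to the tract in every well-filled brain, including those with innervated tecta. Tracts ending entirely at the turn will score zero, and those never reaching it will be tallied separately.

We will compare ratios between treated embryos and their siblings, expecting controls near 1. Angle, straying and bundling will be secondary outcomes.

Before interpreting a lower ratio as stalling, we will confirm that the distal tract has narrowed and that endings cluster at the bend, since spreading at the turn also lowers the value. Width only approximates axon number, so we will not report a percentage of axons stalled.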